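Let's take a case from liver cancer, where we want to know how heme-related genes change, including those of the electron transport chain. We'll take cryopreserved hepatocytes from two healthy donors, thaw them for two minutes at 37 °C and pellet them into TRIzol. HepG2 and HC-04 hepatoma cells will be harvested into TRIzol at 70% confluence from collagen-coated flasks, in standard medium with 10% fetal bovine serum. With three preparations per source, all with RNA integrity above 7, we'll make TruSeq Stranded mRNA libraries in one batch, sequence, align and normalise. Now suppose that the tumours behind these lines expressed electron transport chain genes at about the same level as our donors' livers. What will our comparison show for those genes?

Only our hepatoma cells have been cultured, while the hepatocytes go straight from thawing into TRIzol. Could that matter for these genes? Years of selection for growth in medium, with oxygen and fuel supplies unlike a liver's, reshape energy metabolism, and electron transport chain transcripts respond to exactly those conditions. We will therefore probably find many differentially expressed even though the tumours matched the livers, with the direction depending on the gene and medium. Replication and normalisation cannot remove this, and agreement between the lines won't help, because both were cultured. To learn what changes in the cancer, we need tumour and adjacent liver tissue, handled alike.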